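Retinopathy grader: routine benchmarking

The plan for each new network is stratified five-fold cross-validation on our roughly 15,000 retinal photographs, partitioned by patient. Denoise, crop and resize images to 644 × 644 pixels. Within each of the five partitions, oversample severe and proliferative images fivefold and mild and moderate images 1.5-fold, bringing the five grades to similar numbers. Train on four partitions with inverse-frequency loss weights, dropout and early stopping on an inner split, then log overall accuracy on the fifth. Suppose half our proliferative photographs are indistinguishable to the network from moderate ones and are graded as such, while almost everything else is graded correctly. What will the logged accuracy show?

Let's follow one proliferative photograph through. It is assigned to a partition with its patient, resized, and then multiplied into five copies. When that partition is held out, all five are scored, because we oversampled every partition.

We might worry that common grades will swamp its errors. Working back from the oversampling factors, proliferative images make up roughly 7% of the original set, so missing half would leave about 96% accuracy. But the set we actually score is balanced, and proliferative images make up about a fifth of it. That dilution by the common grades has already been removed.

Could the network have met one of those copies in training? They all stay in the same partition, so it could not. The loss weights affect what it learns, but we have already stipulated its errors, and those weights don't enter the accuracy.

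So we lose half of one fifth, and the log should show about 90%, or slightly less with the few other mistakes. The failure costs a visible ten points. We should label that figure as approximately balanced accuracy, and read the confusion matrix to see that the loss comes from proliferative images graded as moderate.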